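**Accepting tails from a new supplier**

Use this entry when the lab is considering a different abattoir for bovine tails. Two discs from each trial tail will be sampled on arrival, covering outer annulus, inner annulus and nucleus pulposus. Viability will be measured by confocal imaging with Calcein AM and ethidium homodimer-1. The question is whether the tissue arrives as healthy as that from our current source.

1. Prepare killed controls for each region beforehand. Snap-freeze in liquid nitrogen and thaw at 37°C twice, then incubate for 24 hours at 56°C in 15 mL PBS. Freezing at −20°C leaves variable green signal.
2. Collect fresh live controls for each region from our current source, because killed tissue cannot reveal a failure to label living cells.
3. Cut bone-free 3–5 mm pieces, keeping regions apart because they stain differently.
4. **Pretreat all pieces with 1 mg/mL Collagenase P in serum-free high-glucose DMEM for 1 hour at 37°C.** Otherwise most live outer annulus cells stay invisible and good tails appear dead. Pretreated healthy tissue reads near 90%.
5. Stain for 1 hour at 37°C in 1 mL serum-free medium with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1, in darkness to protect the dyes.
6. Rinse twice in PBS and image immediately. Fix settings using both controls so that samples are comparable.
7. Calculate 100 × green/(green + red) over at least three images per piece. Accept the supplier when each region is comparable to its live control.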